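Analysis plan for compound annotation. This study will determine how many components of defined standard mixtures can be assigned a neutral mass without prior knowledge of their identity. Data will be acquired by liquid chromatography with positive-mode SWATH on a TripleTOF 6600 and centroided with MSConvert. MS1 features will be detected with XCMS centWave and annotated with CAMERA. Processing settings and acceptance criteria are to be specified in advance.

Peak detection will use `prefilter = c(0, 0)`. With such data, the default of `c(3, 100)` retains most protonated molecules but strips out most adducts and fragments, preventing mass assignment for half or more of detected components. Recovery of [M+H]+ alone will therefore not count as validation. The `groupCorr` correlation cutoff will be lowered to increase annotation, and its value reported because no optimum is established. Settings will be accepted on the basis of correct neutral masses and retained companion ions for about ten reference compounds, including weak and early-eluting ones.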